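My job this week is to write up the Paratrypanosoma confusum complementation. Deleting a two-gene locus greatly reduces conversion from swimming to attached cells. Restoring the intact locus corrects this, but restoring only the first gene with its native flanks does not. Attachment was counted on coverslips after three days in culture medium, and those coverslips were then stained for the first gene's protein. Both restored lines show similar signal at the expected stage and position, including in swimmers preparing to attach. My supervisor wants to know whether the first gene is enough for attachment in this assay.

A failed rescue is informative only if the protein was present when it was needed. That becomes doubtful when a construct is validated in culture and development is scored inside an insect. Trypanosomatids regulate expression largely after transcription, so protein seen in a flask can be missing in the gut even though the transcript is there.

Here, the attachment counts and the staining come from the same coverslips. There is no change of environment between validation and phenotype, and the protein has been seen in the very population that failed to attach normally. I can read the complementation in the usual way.

1. I'll tabulate attachment for wild type, deletion, single-gene add-back and whole-locus add-back, treating independent cultures as the replicates.
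2. I'll compare each add-back with the deletion and with wild type, giving the differences and their uncertainty. Recovery with the whole locus ties the defect to the deleted region.
3. I'll summarise the existing images, using the deletion as background. For each stage, identified by cell shape, I'll give signal intensity and the fraction of positive cells.
4. I'll place images of the two add-backs together with identical display settings. The whole-locus line shows a level of protein compatible with rescue, and the single-gene line matches it. The signal in swimmers also shows that protein is present before the defective step.
5. I'll state the conclusion together with the medium, surface and time point used.

My draft will read, "The first gene was expressed appropriately but was insufficient to restore attachment in the deletion background under these culture conditions." Something else in the deleted region is needed, and the second gene is the obvious candidate, although these data don't prove that.

This claim needs neither insect dissections nor a redesigned construct. I'll start on the figure this afternoon.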